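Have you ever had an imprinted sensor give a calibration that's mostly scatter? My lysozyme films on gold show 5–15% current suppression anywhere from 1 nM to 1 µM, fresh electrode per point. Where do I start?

Start with blanks, because 5–15% with no trend could easily be drift plus variation between electrodes, a common problem with these films. Take three electrodes through repeated incubations in buffer alone, with your usual rinsing and timing.

- If the blanks move by a similar amount, the baseline is unstable. Condition in buffer until successive readings agree within about 2%, and keep any ferri/ferrocyanide exposure brief because it can etch gold.
- If each is stable but they disagree, fabrication is the problem. Deposit to a fixed charge, normalize to each electrode's own baseline, and run the whole ascending series on each one.
- If that series is still flat, compare non-imprinted films. Equal suppression suggests nonspecific adsorption, which is common with positively charged lysozyme. Try physiological salt and a rinse with 0.05% Tween 20.
- If only the imprinted films respond, the sites may already be full. Check extraction and extend the series down to 10 pM.

Also compare the extracted film's current with bare gold. If they're close, the marker is probably bypassing the sites, so try gentler extraction. If that happens with ferrocenedimethanol or hexaammineruthenium, try ferricyanide too, which a thin film may hinder more, especially if anionic. Make dilutions fresh in low-binding tubes, since nanomolar lysozyme is easily lost to the walls. If no trend emerges, confirm binding by SPR or QCM.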